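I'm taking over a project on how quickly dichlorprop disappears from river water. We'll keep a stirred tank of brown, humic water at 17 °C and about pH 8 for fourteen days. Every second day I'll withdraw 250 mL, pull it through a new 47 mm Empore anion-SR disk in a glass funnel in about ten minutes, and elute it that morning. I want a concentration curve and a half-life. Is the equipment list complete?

Humic water, a stirred tank and a two-week run make me think about disk strength. Bare anion-exchange disks left soaking in such water can begin to give way after something like seven days. There's no more than laboratory anecdote behind that, but if I were hanging disks in the tank, I would put a 0.2 µm polyethersulphone membrane over each as a cheap precaution.

What counts, though, is how long each disk is in contact with the water. Here only the water stays for fourteen days. A disk comes out of its box, gets conditioned, sees the sample for ten minutes and is eluted before lunch. The one I use on the final day will have had no more exposure than the first.

So a cover has nothing to protect against, and a durability test wouldn't change my plan. This is ordinary solid-phase extraction, and my effort belongs in consistent sample volumes, blanks and recovery checks. I'll leave the equipment list alone and use the disks bare.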